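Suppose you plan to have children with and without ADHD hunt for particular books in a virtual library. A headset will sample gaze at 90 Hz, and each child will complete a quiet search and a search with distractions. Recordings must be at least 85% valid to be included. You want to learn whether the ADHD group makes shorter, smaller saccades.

**1. If every recording qualifies, why is a simple group comparison not necessarily enough?**

The cutoff limits how much any child can lose, but one group can still lose more than the other. In this kind of experiment, a significant difference in saccade duration or amplitude can become inconclusive once loss is modeled. That happens even when most recordings lack about 1% of samples or less and the worst lack around 10%.

**2. What should you calculate?**

For each child in each search task, compute loss = 100 × invalid samples / total samples. Compare the groups separately for each task, looking at the amount, the overlap and the pattern of gaps. Where amounts and patterns are similar, use the ordinary comparison. Where loss differs, fit two models for each saccade measure, keeping loss continuous:

Outcome = intercept + b × group + error

Outcome = intercept + b × group + c × loss + error

Report b and its confidence interval from both. Do so even if ADHD causes the loss, because the gaps could distort the measurement regardless. Keep the second fit when c is nonsignificant, too, since the group difference can still become inconclusive.

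**3. What can you conclude from the two fits?**

They show how sensitive the finding is to adjustment. Which lies closer to the truth has not been tested. Gaps might cut or remove long saccades, or restless children might both make shorter saccades and lose more samples. Either would weaken the adjusted effect, so weakening cannot establish an artifact.

If b and its interval hardly move, write that the difference survives adjustment for overall loss, which ignores when gaps occur. If b shrinks substantially, the difference becomes inconclusive, or the groups have no overlap in loss, write that this analysis cannot separate the difference from tracking quality.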